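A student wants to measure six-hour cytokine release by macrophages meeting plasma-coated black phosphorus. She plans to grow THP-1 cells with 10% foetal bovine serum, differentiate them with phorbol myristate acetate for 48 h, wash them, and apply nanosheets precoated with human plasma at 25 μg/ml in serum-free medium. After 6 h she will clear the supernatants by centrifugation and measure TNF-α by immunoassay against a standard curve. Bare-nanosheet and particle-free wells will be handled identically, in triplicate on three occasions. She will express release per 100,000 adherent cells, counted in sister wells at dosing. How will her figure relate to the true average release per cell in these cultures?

An immunoassay gives the TNF-α concentration, which, multiplied by the volume of medium, gives the amount accumulated in the well. Converting that to release per cell requires a count of the cells that produced it. Phorbol-differentiated THP-1 cells adhere and largely stop dividing, and washing removes those that failed to attach. Identically washed sister wells counted at dosing therefore supply the right denominator, which will change little in six hours.

Could the nanosheets carry TNF-α into the pellet? That would require them to capture a substantial fraction of it, but their surfaces are already occupied by plasma proteins, so losses should be small. Bare sheets offer more free surface, but any loss in those comparison wells does not enter her figure for coated sheets.

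Her result should therefore be close to the true average net release over six hours, within ordinary counting and assay error. Dividing it by 100,000 gives the mean per cell, although individual macrophages will release very different amounts.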